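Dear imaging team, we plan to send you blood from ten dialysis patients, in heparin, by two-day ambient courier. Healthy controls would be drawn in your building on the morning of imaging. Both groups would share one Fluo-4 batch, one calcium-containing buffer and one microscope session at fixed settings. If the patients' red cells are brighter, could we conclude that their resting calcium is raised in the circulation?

Dear colleagues, the usual concern with Fluo-4 is variation between runs, which your shared batch and session take care of.

However, only one group spends days in a tube, and biological activity carries on after collection. The enzyme ACE2, for instance, loses its purification tag while sitting in culture medium, probably by clipping itself, so that successful production looks like failure. Your cells could also alter themselves, though by another route. In warm heparin they consume glucose and lose ATP, which probably weakens calcium removal. Even healthy cells could arrive leaky and look bright, so you could not separate illness from transport.

Please collect into fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes and ship at 4°C without freezing, with controls drawn at your clinic in the same box. Citrate's binding of calcium scarcely affects the fresh reading, and sound, well-fuelled cells appear to matter more than active pumps in transit. Not every laboratory finds the same, so first confirm in both groups that 48-hour readings stay close to each donor's fresh value.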